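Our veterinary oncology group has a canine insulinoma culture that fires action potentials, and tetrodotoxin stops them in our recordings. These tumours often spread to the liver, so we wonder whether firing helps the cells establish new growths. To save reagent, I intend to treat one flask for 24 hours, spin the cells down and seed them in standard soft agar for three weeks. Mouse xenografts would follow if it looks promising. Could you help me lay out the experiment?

Spend the extra reagent and keep tetrodotoxin in both the agar and the feeding medium for all three weeks. Its block is reversible, so your current plan measures growth after release. Excitable cells may adjust to a silent day by raising their excitability, leaving you with stimulated cells, extra colonies and the false impression that firing holds the tumour back.

That concern comes from mouse small-cell lung cancer, where the evidence is modest and the excess firing is inferred. Your insulinoma needs its own check.

1. Divide one suspension into vehicle, continuous 1 µM tetrodotoxin, and your one-day treatment followed by washing. Confirm that this concentration keeps the cells quiet over prolonged exposure, and feed all wells on the same schedule.
2. Treat a non-excitable canine tumour line identically. It should show no response. Count colonies in both, as early viability may reveal nothing.
3. In companion liquid cultures, assay the activity marker phospho-CREB before dosing, under drug and at several times after washing. Record from released cells too. Activity above baseline indicates rebound, and you cannot assume that a rest period clears it.
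4. For xenografts, introduce luciferase and the ligand-gated chloride channel PSAM4-GlyR, since tetrodotoxin is too toxic to silence tumours systemically. Test its ligand, uPSEM817, in a dish first. Insulin-secreting cells can have high internal chloride, so opening the channel might excite them. If so, you need another means of sustained inhibition.
5. If it silences them, pilot 0.3 mg/kg intraperitoneally, five days per week, giving ligand or vehicle to mice bearing cells with or without the channel. Reduce the breaks if ligand withdrawal causes overshoot.
6. Inhibit from injection onward to study seeding. Starting on day three addresses outgrowth.

Your hypothesis is supported if verified, ongoing inhibition reduces growth with the controls unaffected, even if the washed cells grow best of all.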